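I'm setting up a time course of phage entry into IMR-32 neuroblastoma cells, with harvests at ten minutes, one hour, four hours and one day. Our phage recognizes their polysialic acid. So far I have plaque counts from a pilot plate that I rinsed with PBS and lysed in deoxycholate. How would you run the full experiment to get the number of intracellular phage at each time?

Counts like yours arise from two populations, because a lysate contains both the phage that entered and the phage still clinging to the outside. The second can be much larger, and PBS won't dislodge it. Capsids also tend to outlast cells, so low pH risks damage without complete stripping, while protease digestion leaves survivors.

At each harvest, let free polysialic acid compete the phage off. Follow two medium washes with three incubations of five minutes in fresh medium plus 1 mg/mL colominic acid sodium salt, at 37 °C and 5% CO₂. Wash five times with PBS, detach briefly with trypsin, spin at 400 × g for four minutes and wash twice. Prepare twin samples for every time point, lyse only one, and subtract its unlysed twin's titer. A high unlysed count means you need more thorough competition.

Treat the ten-minute point cautiously, since stripping allows another fifteen minutes of entry. The one-day point will omit phage inactivated inside cells. Validation so far is limited, so check with labeled phage that cell outlines go dark while vesicles stay bright.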